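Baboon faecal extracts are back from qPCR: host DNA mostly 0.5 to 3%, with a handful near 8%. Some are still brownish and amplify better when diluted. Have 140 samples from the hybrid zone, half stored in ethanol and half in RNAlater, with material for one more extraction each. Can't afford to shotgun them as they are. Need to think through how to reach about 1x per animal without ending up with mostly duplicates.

My best route is whole-genome capture with baboon baits, with duplicates limited by getting more host molecules into each library. FecalSeq methylation enrichment is the cheaper alternative, though recovery varies.

The brown extracts are inhibited, so I'll clean them on inhibitor-removal columns and repeat the qPCR, ranking by host nanograms as well as percentage. I'll aim for at least 1 to 2 ng of host DNA per library, with two dual-indexed libraries for poorer samples, minimal PCR, and capture pools matched by host content.

First I'll pilot 12 samples spanning both preservatives, compare one and two capture rounds, and project unique coverage with preseq. The last extractions can wait for that result. Animals falling short get fresh libraries, and 0.5x should still give useful ancestry calls.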